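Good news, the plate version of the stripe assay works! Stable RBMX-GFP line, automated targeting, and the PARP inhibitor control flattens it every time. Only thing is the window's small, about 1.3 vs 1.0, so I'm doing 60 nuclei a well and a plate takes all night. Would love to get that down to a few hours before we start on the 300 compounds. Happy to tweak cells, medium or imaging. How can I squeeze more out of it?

I'd work on both the window and the imaging time. Going from 1.3 to 1.6 with the same scatter would let you use about 15 nuclei instead of 60.

Test these on one pilot plate, each with its own PARP inhibitor control:

1. Try freeing up more RBMX, since protein busy on nascent RNA may be unavailable for the stripe. Compare vehicle with 50 µM DRB and, separately, 100 nM spliceostatin A for about an hour before striping. This may not work for RBMX, as splicing factors differ, so keep a drug only if the window widens. Stagger additions so that the first and last wells get similar exposure, and avoid overnight treatment, which can deplete repair proteins.

2. Make more PAR. If you aren't presensitising, use 10 µM BrdU for 24 to 48 hours, or about 1 µg/ml Hoechst for 15 minutes with a 405 nm laser. Titrate the power and stay below saturation so that partial inhibitors still show.

3. Slow PAR removal with a PARG inhibitor, such as PDD00017273 at 0.3 to 1 µM for an hour. This should strengthen and prolong the stripe, but can hide compounds acting on PAR turnover.

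4. Cut the scatter. Sort for a narrow band of GFP, chosen by plotting recruitment against starting brightness, as brighter cells may have more free protein and stripe better. Use phenol red-free imaging medium, and measure a tight, background-subtracted stripe against its own pre-damage value, excluding nucleoli.

5. Stop recording whole curves. Find the peak once under your final conditions, then stripe all the nuclei in a field together and take just one image before and one at the peak. Keep that delay consistent, because RBMX recruitment is brief. This may be your biggest saving if you currently follow cells individually.

Choose by well-level Z-prime, ideally around 0.5 or better, and make sure PARP inhibition still flattens the response. You can also subsample your existing data to 15, 20 and 30 nuclei today, as 60 may already be more than you need. At two minutes a well, 96 wells take just over three hours.

Retest hits in your original assay without DRB, spliceostatin A or PARG inhibitor, since all three change the biology you're screening.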